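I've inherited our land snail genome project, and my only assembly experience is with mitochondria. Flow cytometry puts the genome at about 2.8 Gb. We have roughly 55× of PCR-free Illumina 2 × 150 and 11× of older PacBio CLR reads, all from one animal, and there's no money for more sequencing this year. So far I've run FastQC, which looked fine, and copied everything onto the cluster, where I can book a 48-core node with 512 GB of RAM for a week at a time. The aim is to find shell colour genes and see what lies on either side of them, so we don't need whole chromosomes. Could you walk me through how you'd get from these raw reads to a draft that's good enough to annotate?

I'd use MaSuRCA, which combines both read sets and suits your thin PacBio coverage. First run Jellyfish (k = 21) and GenomeScope to estimate heterozygosity.

Give MaSuRCA untrimmed Illumina reads and PacBio subreads, with 48 threads and FLYE_ASSEMBLY=0. Allow about 5 TB of scratch and several bookings, regenerating assemble.sh to resume. If memory or time runs out, try Wengan's lighter M mode. Failing that, try DBG2OLC with SparseAssembler contigs over 300 bp and near single-copy depth (half depth too, if heterozygous), since repeat contigs link unrelated reads.

Polish with POLCA, remove duplicate haplotypes with purge_dups using Illumina depth, and screen contaminants with BlobToolKit. An N50 around 100 kb and metazoan BUSCO near 85–90% would justify annotating.

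Soft-mask with RepeatModeler and RepeatMasker, then run BRAKER with mollusc proteins and any public mantle RNA-seq. Snail genes can span contigs, so check each colour candidate's neighbours against the PacBio reads and a related genome.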